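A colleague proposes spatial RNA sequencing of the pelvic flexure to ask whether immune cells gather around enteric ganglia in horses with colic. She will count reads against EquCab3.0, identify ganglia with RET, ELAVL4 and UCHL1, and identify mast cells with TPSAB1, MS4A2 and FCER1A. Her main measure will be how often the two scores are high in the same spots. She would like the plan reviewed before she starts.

Verify what the RET entry encodes before putting it in the ganglion score. In single-cell work on horse lavage, that label is a leading mast cell marker in at least one annotation of her assembly, and it probably belongs to a tryptase. Whether her colon data will be affected needs checking. If they are, mast cells would raise both scores and could create the very overlap she hopes to measure.

She should retrieve RET, TPSAB1 and TPSB2 from the annotation her pipeline uses, keeping any named tryptase that receives counts. She should then align the RET protein with NP_003285.2 and NP_077078.5, the human tryptases. A receptor kinase about 1,100 residues long can stay in the ganglion panel, and the human sequences can then be used to locate tryptase. A closely matching protein about 275 residues long with the His-Asp-Ser triad points to tryptase, and its signal should accompany MS4A2 and FCER1A, including away from ganglia.

In that event, she should transfer it to the mast cell score as "tryptase (annotated as RET)", update downstream gene mappings, and define ganglia with ELAVL4 and UCHL1.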